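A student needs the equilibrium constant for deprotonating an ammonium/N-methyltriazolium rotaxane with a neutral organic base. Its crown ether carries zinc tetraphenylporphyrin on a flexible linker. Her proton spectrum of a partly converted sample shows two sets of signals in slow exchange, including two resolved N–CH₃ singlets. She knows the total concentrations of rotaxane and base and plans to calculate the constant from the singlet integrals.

The constant depends on which singlet belongs to which state, so begin with how each shift arises.

Each state samples many conformations rapidly. Let δ₀ be the unshielded methyl shift, p the fraction of conformers with the porphyrin near the triazolium, S the shielding in those conformers, and C the shielding from an encircling crown. In this simple model,

δ(protonated) = δ₀ − p₁S

δ(deprotonated) = δ₀ − p₂S − C.

Subtraction gives Δδ = (p₁ − p₂)S − C.

Without a porphyrin, S is zero and the familiar upfield change follows. With a flexible tether, electrostatics and π-stacking probably fold the protonated dication tightly, placing the porphyrin beside the vacant triazolium. Shuttling loosens that contact, so p₁ exceeds p₂, and the lost shielding can outweigh C. Expect Δδ near +0.6 ppm.

First, provisionally assign the downfield singlet to the deprotonated rotaxane.

Second, confirm this by matching its integral, per proton, to the other signals. The deprotonated set should have its triazolium C–H about 1.5 ppm downfield, the adjacent CH₂ about 0.7 ppm downfield, and the CH₂ groups flanking the amine about 1.2 ppm upfield of their protonated counterparts.

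Third, use fully relaxed integrals to find the deprotonated fraction, f = I(downfield)/[I(downfield) + I(upfield)].

Fourth, apply mass balance. For simple one-to-one proton transfer, with total rotaxane R and total base B, the protonated base concentration is fR. The apparent constant is therefore

K = f²R/[(1 − f)(B − fR)].

Borrowing the assignment from an undecorated shuttle would exchange f and 1 − f, making a mostly converted sample look mostly unconverted.

The folding account rests largely on calculations, so the sign of Δδ is more dependable than its size or explanation. To check the porphyrin's role, switch a porphyrin-free analogue, whose methyl should move upfield.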